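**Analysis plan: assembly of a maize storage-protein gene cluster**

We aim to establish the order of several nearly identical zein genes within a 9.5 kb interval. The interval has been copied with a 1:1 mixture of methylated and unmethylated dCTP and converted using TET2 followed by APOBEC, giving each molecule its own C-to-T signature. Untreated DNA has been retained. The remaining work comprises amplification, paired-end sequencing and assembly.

The critical feature is the combination of enzymatic deamination and a length near 10 kb. Such templates can fail in conventional PCR yet amplify efficiently when 5-methyl-dCTP is supplied again, which leaves their signatures intact.

**Amplification.** Reactions will therefore contain 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM of each remaining dNTP. We will use a uracil-tolerant long-range enzyme that incorporates the analogue, primers whose sites convert predictably, and extensions of 10–15 minutes at 65–68 °C.

**Pilot.** Because the benefit is unconfirmed in maize and the best ratio is unknown, a matched reaction will receive standard nucleotides. Gels of aliquots from cycles 15–30 will identify the lowest sufficient cycle number. Weak yield will prompt changes to the methylated fraction first and extension temperature second.

**Assembly.** We will confirm roughly 40–60% cytosine conversion, assemble each signature at 100-fold depth or more, and exclude chimeras. Reads from untreated DNA will restore converted positions. Each haplotype consensus will require at least ten templates, since each carries roughly seven substitution errors.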